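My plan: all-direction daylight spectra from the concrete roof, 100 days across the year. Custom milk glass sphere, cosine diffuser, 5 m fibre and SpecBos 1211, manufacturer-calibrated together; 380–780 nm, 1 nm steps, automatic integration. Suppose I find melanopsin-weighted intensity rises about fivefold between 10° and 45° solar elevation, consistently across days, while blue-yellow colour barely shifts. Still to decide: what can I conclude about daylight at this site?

The first consideration is whether the collector could create the pattern. Milk glass and fibre both lose light unevenly across wavelengths, but they were calibrated with the spectrometer, so those losses are already accounted for. A residual fixed error of several percent would largely cancel between elevations. It could neither manufacture a fivefold rise nor conceal a large colour change.

Detector range is also unlikely to matter. Daylight at these elevations spans roughly a few thousand to a hundred thousand lux, the collector attenuates it, and automatic integration accommodates the change. Exposures take seconds or less, while the sun climbs at most a quarter of a degree per minute. Saturation would, in any case, compress the rise.

Geometry has more influence on the exact number. The sine of solar elevation increases from 0.17 to 0.71, about fourfold, while the atmospheric path falls from about 5.6 to 1.4 air masses. Light on the roof, and overcast daylight generally, should thus rise roughly four- to sevenfold. An ideal sphere under clear skies would show less, roughly threefold, because it intercepts low sun fully. Fivefold is reasonable for a real collector in mixed weather, although the factor belongs to that geometry and includes reflection from the concrete. Nearly steady colour is also reasonable, since yellower direct sunlight is pooled with blue skylight, cloud mixes the two, and the strong blue shift occurs near and below the horizon.

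The result would support the straightforward conclusion that, for daylight collected this way on this roof between 10° and 45°, melanopsin-weighted intensity tracks solar elevation reliably and is much more informative about it than blue-yellow colour. That conclusion does not extend to twilight, and the exact factor need not apply to an eye facing one direction or to shaded surroundings.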